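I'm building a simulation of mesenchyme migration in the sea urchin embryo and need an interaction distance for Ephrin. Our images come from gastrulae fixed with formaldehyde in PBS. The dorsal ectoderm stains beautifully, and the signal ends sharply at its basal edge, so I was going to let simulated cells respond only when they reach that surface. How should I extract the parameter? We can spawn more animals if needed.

Spawn them, because that sharp edge probably reflects your fixation. Most Ephrin signal is carried into the blastocoel on slender projections called cytonemes. Formaldehyde in PBS or seawater loses them, as does methanol, while cell bodies go on staining. Your parameter could be as much as 15 µm too short.

First, prepare fresh PEM fixative, starting from 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at pH 6.8. Take off all the seawater you can, add 20 volumes or more, and allow 20 minutes at room temperature. The buffer choice and timing have worked in urchins, but the other conditions are generic, so look for long basal projections in a phalloidin-stained sample.

Next, rinse gently, block, and label Ephrin and actin together. Acquire side views extending at least 15 µm below the basal surface, located by DIC.

Finally, measure the perpendicular distance from that surface to the farthest Ephrin on each actin-positive thread. Give the model this distribution as the range of possible contact. Treat signaling from the threads as an assumption, since localization cannot prove it.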